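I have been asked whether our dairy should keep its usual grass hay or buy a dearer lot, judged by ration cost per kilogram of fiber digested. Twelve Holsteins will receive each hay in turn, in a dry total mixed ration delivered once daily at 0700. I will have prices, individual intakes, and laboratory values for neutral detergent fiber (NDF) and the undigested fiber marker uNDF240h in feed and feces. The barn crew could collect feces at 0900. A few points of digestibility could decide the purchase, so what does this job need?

The usual approach would be to accept the 0900 samples, but they come only two hours after feeding. In cows fed this way, fecal uNDF240h can cycle daily, with the marker and calculated fiber digestibility lowest in the first four hours after feeding. I could underestimate the fiber digested and overstate its cost. More cows or more mornings would repeat that error, and I cannot assume it would be equal for both hays.

What matters most is covering the whole day, so these are my steps.

1. Once the cows have adapted to each ration, I will collect feces from every cow every 2 hours for 72 hours, recording intake and sampling the ration alongside.
2. I will pool equal amounts from each cow's twelve daily samples, giving three 24-hour composites per cow per ration. That saves assays, although someone still has to work nights.
3. I will have feed and composites analyzed for NDF and uNDF240h, the NDF left after 240 hours of in vitro fermentation, all on a dry matter basis.
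4. I will calculate NDF digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)] and average each cow's three days.
5. I will multiply daily NDF intake by digestibility as a fraction, divide daily ration cost by the result, and compare the hays within cows.

Composites track the mean of their samples, but their agreement with total fecal collection is not established, so I will report marker-based estimates.

If only one visit were possible, I would choose 1500, about eight hours after feeding. That hour rests on limited evidence and would be provisional here, too uncertain for a purchase that turns on a few points. I will book the night shifts and buy the dearer hay only if the composites show a clearly lower cost per kilogram digested.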